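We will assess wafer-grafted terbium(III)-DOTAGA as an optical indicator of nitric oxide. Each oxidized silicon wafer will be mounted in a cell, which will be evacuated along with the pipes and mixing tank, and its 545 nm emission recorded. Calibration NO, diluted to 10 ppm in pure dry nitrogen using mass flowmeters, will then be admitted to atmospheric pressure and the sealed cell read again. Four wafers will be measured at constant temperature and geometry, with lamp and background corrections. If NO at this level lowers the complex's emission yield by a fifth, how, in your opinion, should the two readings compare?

At fixed excitation and geometry, the corrected 545 nm intensity is proportional to the emission yield. The question is therefore whether anything besides NO changes between the readings, and whether the film actually experiences 10 ppm.

The first reading is taken in vacuum and the second in an atmosphere of nitrogen, so the carrier gas could in principle contribute. However, terbium emits from shielded 4f levels, nitrogen is not an effective quencher, and one atmosphere changes the refractive index by only about 0.03%. Water matters more, because O–H vibrations quench terbium. Going from humid air to dry gas could brighten the film and hide the response, but here the baseline is taken after evacuation and the incoming gas is dry. Hydration should change little, provided that the vacuum signal has settled.

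NO could also be lost in the sealed cell, through oxidation or uptake on surfaces. Its reaction with oxygen is second order in NO and takes hours at 10 ppm even in air, so it is negligible in evacuated, nitrogen-filled equipment. As for uptake, an illustrative 100 mL cell holds about 40 nmol of NO, against roughly 0.1 nmol of complex per square centimetre of grafted layer. Even one-to-one binding would barely deplete the gas, and NO adsorbs only weakly on ordinary dry cell walls.

Neither effect is likely to approach a 20% change. Once the response has settled, the reading in NO should be about 0.80 times the vacuum reading on each wafer, equivalent to an I₀/I of about 1.25. Absolute brightness may vary with grafting density, but that cancels in each wafer's own ratio.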